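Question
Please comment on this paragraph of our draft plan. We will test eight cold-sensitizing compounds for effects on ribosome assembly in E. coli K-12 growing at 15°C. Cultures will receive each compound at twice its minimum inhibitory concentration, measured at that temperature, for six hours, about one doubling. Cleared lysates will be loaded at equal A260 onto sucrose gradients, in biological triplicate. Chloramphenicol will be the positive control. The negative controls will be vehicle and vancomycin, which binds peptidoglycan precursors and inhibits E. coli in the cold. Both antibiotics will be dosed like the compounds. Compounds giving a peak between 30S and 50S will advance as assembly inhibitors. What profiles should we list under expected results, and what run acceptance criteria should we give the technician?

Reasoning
The natural entries would be normal 30S, 50S and 70S peaks for vehicle and vancomycin, and abnormal intermediate particles for chloramphenicol. Let's see whether those are safe enough to become rules for rejecting a run.

Could vancomycin simply be inactive against E. coli? You have measured inhibition at 15°C, so that falls away. Could loading create a peak? Equal A260 makes gross differences unlikely. Cold itself slows assembly and may give a small precursor shoulder, but vehicle supplies that baseline. Chloramphenicol should work, since it is known to unbalance ribosomal protein and RNA synthesis.

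That last point bothers me, because it means your positive control produces the phenotype indirectly. Might vancomycin do so too? Its target is outside the cytoplasm, but these cells will spend six hours at a growth-stopping dose, at a temperature where assembly is already difficult. Envelope stress and growth arrest could disturb protein supply, stall maturation or degrade existing subunits, and both unfinished and damaged 50S particles can sediment between 30S and 50S. One doubling sounds brief, yet it is the time an untreated culture needs to duplicate its entire ribosome stock, so there is room for considerable secondary accumulation.

I therefore think an intermediate peak with vancomycin is a real possibility, though I can't be sure of it. If the technician must see a clean vancomycin trace, you could repeatedly discard valid runs that are telling you the hit criterion is nonspecific.

I would list vehicle as predominantly 70S with distinct subunits, chloramphenicol as accumulating abnormal particles, and vancomycin as undetermined, possibly showing an intermediate peak. Accept runs when vehicle peaks are resolved and chloramphenicol differs clearly from vehicle across the triplicates. Vancomycin should be recorded without deciding acceptance.

Also take an early harvest, at about one hour, with labelled uridine added after the drug so that new particles are visible. Replace the final sentence of your paragraph with this: compounds will advance as candidate assembly inhibitors if newly made intermediates accumulate early and exceed those in both vehicle and vancomycin.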